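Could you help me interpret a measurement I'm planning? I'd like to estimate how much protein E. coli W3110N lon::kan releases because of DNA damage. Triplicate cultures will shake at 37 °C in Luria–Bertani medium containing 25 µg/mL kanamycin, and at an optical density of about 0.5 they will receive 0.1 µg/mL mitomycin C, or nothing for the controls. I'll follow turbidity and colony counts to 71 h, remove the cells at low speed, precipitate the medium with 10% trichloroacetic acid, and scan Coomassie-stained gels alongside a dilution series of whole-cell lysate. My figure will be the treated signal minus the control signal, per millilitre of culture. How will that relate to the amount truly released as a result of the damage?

Your subtraction works if background is small or shared and released protein is recovered. Kanamycin could conceivably add stress, but 25 µg/mL is routine for a resistant strain, and both arms receive it. It would have to become substantially toxic only after mitomycin treatment. That is unlikely, since the resistance enzyme is already present, whereas persistent SulA and filamentation readily explain lysis in a lon mutant.

The slow spin is less even-handed. Long filaments pellet more readily than small stationary control cells, and acid precipitates whatever remains. Leaving 1% of a dense culture would add roughly 5–10 µg/mL to the control. That matters if release is slight, but substantial lysis should yield roughly 100 µg/mL or more. A harder second spin of the supernatant would check this.

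Protein can also be lost through proteolysis, aggregation during shaking or incomplete precipitation. Halving the signal would require extensive loss, whereas many folded E. coli proteins persist in spent medium and precipitate well at these concentrations. Broth peptides mostly stay soluble or run off the gel. Lysate added to spent medium, incubated and processed alongside would measure recovery.

I would expect your difference to be a reasonable estimate of the net extra soluble protein released because of damage, probably somewhat low, especially by 71 h. Report it as lysate-equivalent micrograms per millilitre, using the linear part of your standards. It is not a percentage of cells lysed, because the cultures reach different biomasses and filamentation separates both turbidity and colony counts from cell number.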